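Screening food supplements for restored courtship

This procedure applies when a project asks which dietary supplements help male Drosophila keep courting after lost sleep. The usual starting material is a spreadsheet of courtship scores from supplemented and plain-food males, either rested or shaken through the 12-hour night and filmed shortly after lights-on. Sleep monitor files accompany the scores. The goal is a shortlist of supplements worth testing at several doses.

These scores come from males shaken during ZT12-ZT0 (ZT0 is lights-on), which barely changes courtship. With little deficit to reverse, a rescue ranking mostly reflects noise.

1. **Establish a deficit first.** Shake during ZT12-ZT4 at 15 seconds per minute. Sixteen hours suppresses courtship severely, leaving more room for rescue than the reduction from ZT16-ZT4. Pilot this in your stock, because evidence across strains is lacking.
2. **Include ZT20-ZT4 at 30 seconds per minute.** This equalizes total agitation and stopping time. Proceed if these males court much more, since otherwise you may be screening for tolerance of shaking.
3. **Monitor siblings.** Sleep loss followed by rebound above the same baseline hours indicates sleep need, and continued walking excludes immobility.
4. **Assay about 24 males per group for 10 minutes at ZT4.5.** Include rested males on every diet to reveal general courtship stimulation.
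5. **Rank supplements by how much they narrow the rested-versus-deprived gap.** Check that supplemented males still lost sleep, because sleeping through treatment could mimic rescue.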